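Dear colleague,

At some spots on the genome, the protein MPP8 accumulates just as HUSH, the silencing complex it is supposed to track, disappears. MPP8 can bind without HUSH, so repeating the measurement only confirms the misleading signal. You have to measure a subunit unique to the complex.

Zebrafish researchers have a related difficulty. Their bone dye, calcein, also enters dead cells on the skin spikes that develop on maturing jaws, making the bone seem brighter. Both indicators acquire a second source in certain settings, and that source needs separate examination.

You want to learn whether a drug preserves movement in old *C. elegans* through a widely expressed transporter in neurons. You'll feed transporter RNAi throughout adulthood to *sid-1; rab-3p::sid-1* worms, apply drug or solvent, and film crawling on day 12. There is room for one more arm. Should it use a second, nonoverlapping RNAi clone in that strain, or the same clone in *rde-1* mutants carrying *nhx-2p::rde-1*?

Your only evidence of location is a promoter, used long after the youthful stage that earned it its name. It is your MPP8 or calcein, and any tissue that starts using it later is your second source. If RNAi abolished the drug's benefit, you could wrongly declare that the drug needs the transporter in neurons. Another clone would help confirm the gene, but would act in the same cells.

Choose the *nhx-2* arm, which targets the intestine. From around adult day 5, *rab-3* transgenes can express there, and *rab-3p::sid-1* can support gut RNAi, possibly for a week before you film. You can't crop that out as you would skin from an image. Verify intestinal knockdown in the new arm, with its own empty-vector controls. If the benefit survives, your neuronal case is stronger. If it vanishes in both strains, report that intestine, neurons or both may be responsible.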